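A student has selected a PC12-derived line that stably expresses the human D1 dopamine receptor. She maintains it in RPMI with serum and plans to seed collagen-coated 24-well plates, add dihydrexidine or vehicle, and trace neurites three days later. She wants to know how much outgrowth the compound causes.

**What will her vehicle wells show?**

Expect substantial outgrowth, which could hide the compound's effect. These cells release dopamine that apparently activates their D1 receptors, even after stable selection.

**How should she prepare the cells?**

She should grow and plate them in 10 µM haloperidol to block D1, then wash thoroughly the next day.

**Is washing enough to start the assay?**

No, spontaneous growth would resume. She should keep 10 µM reserpine in both agonist and vehicle wells to deplete dopamine, then subtract vehicle from agonist neurite length per cell at 48–72 hours.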